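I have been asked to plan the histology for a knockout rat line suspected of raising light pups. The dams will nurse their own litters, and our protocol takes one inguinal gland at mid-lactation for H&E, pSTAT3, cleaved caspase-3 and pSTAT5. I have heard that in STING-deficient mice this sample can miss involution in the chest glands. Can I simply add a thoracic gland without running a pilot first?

Yes, I can, since it costs little and leaves my usual sample intact. In STING-deficient mice nursing foster pups, thoracic #3 involutes by mid-lactation while inguinal #4 keeps normal markers. My rats may or may not split that way, and taking both is how I will find out. Either way, a normal inguinal section only tells me about that gland. I will collect both positions from every knockout and control dam, compare genotypes separately at each, and look over the remaining pairs at dissection. The extra cassettes go on the order today.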